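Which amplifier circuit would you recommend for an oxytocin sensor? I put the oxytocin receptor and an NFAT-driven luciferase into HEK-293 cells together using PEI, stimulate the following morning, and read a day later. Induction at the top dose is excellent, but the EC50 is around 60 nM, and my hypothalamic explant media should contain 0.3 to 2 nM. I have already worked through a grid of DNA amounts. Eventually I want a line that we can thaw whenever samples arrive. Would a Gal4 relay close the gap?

Your cells are stimulated the morning after transfection, so that 60 nM describes a transient population. This format can understate sensitivity by more than two orders of magnitude, probably because widely varying plasmid loads distort receptor levels, background and inducibility. Every well of your DNA grid still had that variation. Transient assays are useful for choosing promoters and checking specificity, but integrate the receptor and measure again before building a relay.

1. Clone the constitutively expressed receptor into a selectable Sleeping Beauty transposon. Ideally, give the reporter its own transposon and a different marker.
2. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg PEI.
3. Select for roughly ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin as your markers require. An untransfected well must die.
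4. Test the pool directly, transfecting the reporter if you did not integrate it. Give triplicate wells vehicle or 1 pM to 10 µM oxytocin for about 24 hours. Include transient and receptor-free cells with identical reporter, medium and timing.
5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and Hill slope h. Make sure both plateaus are present, and compare log EC50 over independent runs.
6. Check that 0.3 to 2 nM gives graded readings above the vehicle mean plus three standard deviations.
7. Since you want a permanent line, sort single cells and screen a few dozen clones. Verify your choice with a receptor antagonist, in explant medium and across passages.

Build the relay only if the stable cells remain inadequate. Don't simply divide 60 nM by a hundred, though. The size of the effect is poorly established across receptors and its mechanism is unproven, so step 4 is how you learn what you gain.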